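Library preparation is supposed to turn extracted DNA into molecules that a sequencer can read. With rapid Nanopore kits, a larger helping of extract may work worse, since it brings more of an elution buffer reported to be inhibitory, possibly owing to azide.

In negative-ion mass spectrometry, a peptide that is obvious in ordinary water can seem missing in heavy water. Increased sodium binding probably smears it over many weak peaks. In each case, something other than the target limits the response.

**Exercise**

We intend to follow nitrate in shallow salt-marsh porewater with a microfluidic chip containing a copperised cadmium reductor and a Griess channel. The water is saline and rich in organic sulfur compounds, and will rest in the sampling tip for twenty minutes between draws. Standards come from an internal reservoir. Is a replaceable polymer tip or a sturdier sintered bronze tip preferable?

**Solution**

Notice the long contact between a small sample and a corrodible surface. Whatever dissolves goes forward into the assay, where it may cut the response without affecting calibration. Bronze supplies copper, as the extract supplies buffer. Chloride and thiols apparently stabilise Cu(I), the likely destroyer of the Griess diazonium intermediate. We should suspect low readings, which would exaggerate the marsh's nitrate removal.

Take the polymer tip, with a 0.45 µm polyethersulfone membrane and plastic fittings. Copper at the intake makes estuarine cadmium systems read 20–90% low, despite their copperised columns. The size in porewater is unknown, so bronze would first need comparing with polymer in the same fresh porewater, with twenty-minute rests. A deficit beyond replicate scatter disqualifies it. Don't substitute clean standards or Cu(II) spikes, which can pass an unsuitable tip.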